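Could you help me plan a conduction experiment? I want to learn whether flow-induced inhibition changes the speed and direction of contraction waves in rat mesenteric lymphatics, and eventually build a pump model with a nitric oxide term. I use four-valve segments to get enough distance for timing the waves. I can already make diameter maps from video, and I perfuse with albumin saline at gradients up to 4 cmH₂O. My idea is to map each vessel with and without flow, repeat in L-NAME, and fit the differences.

First secure a flow response to map. Healthy four-valve segments rarely show one under your conditions, so your model could wrongly conclude that nitric oxide contributes nothing. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. Extra length probably leaves shear too low.

1. For mapping, put 1 mM L-arginine in the 0.5% albumin saline filling the tubing, pipettes and lumen. This matters most. Expect frequency and amplitude to fall in most vessels.
2. Mount on resistance-matched pipettes with tips about 100 µm in outer diameter. Equilibrate for 45–60 minutes at 37°C and 3 cmH₂O, and record under albumin-free superfusate.
3. Film two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. If contractions stop, record complete inhibition and leave wave speed undefined.
4. Restore 3/3 for up to ten minutes, and keep only vessels regaining at least 75% of baseline amplitude.
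5. Give separate, unsupplemented vessels 100 µM bath L-NAME for 20–30 minutes, then run the same steps. Arginine competes with the blocker, so persistent inhibition in a supplemented vessel would not prove independence from nitric oxide. Do not compensate with 1 mM L-NAME, which gradually weakens contractions by itself.
6. Treat those groups as enhanced and blocked signalling in your model. For native dependence, test unsupplemented two-valve segments before and after L-NAME, since most respond unaided.
7. If a vessel ignores flow, try 1–10 µM acetylcholine without L-NAME, expecting about 30% slowing, and then try flow in a short segment. Success with both points to inadequate shear rather than damage.

This advice rests on limited work, and the shear explanation is inferred. Pilot wider pipettes or larger gradients, which might make arginine unnecessary, and do not assume your model applies to thoracic duct or mouse vessels.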